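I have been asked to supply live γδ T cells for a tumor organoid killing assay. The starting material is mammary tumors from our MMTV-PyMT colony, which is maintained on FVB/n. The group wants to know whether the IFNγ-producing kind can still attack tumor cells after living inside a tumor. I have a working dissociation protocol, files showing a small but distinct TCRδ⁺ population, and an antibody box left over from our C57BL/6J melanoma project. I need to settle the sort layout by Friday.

The background of these mice matters most. The melanoma box invites an NK1.1 sort, which is reasonable in C57BL/6J, where that marker tracks CD27⁺, IFNγ-biased cells. In FVB/n lung and nodes it tracks the other side, the CD27⁻, IL-17-biased cells, above all lung Vγ6⁺ cells. If tumors follow suit, I could purify the wrong subset and blame poor killing on the tumor environment.

So I will build the sort around CD27 and leave NK1.1 ungated. Insisting on both would cost cells, might concentrate stray Vγ6⁺ cells, and has no proven advantage. The NKG2D vial is no use for this either, since that marker runs higher on CD27⁻ cells on both backgrounds.

My hierarchy will be lymphocytes, singlets, live cells, CD45⁺, and then CD3⁺ TCRδ⁺. A control lacking only the CD27 antibody will fix the last boundary. Everything above it goes into the test tube, and the negative cells become my IL-17-biased comparator.

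I need a pilot, because the evidence for the reversal is slim and I cannot assume it extends to tumors. I will plot each proposed marker against CD27 in tumor digest, with FVB/n and C57BL/6J lungs as references. The pilot will also tell me how many tumors to pool. I will include PD-1 and look for CD3-bright, PD-1-high cells as a warning of Vγ6⁺ contamination, bearing in mind that tumors can raise PD-1 on other T cells.

Function will decide the matter. Spare retained and rejected cells will get PMA, ionomycin and brefeldin A for three hours, followed by intracellular IFNγ and IL-17A staining. I can try a Ly6C split in the same way and adopt it only if the improvement is worth having fewer organoid wells.

I expect enrichment at best, so a little IFNγ in the CD27⁻ comparator will not by itself mean that the sort failed.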